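The cloning method I've been reading about is meant to equip E. coli to import benzoate and join it to coenzyme A. The two genes can be unclonable together even without inducer, probably because slight expression and stray substrate drain the small supply of that cofactor.

A second method finds catalytic residues by seeing which mutants of a biotin-making enzyme fail to support growth. Overproduce a nearly dead mutant, though, and it supplies the few hundred biotin molecules that a cell needs. In each, a supposedly negligible activity decides the outcome.

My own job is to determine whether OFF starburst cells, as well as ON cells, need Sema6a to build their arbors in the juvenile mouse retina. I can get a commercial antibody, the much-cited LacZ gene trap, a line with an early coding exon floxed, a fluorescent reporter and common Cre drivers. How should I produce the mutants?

A test of necessity depends on how complete the loss is, because wherever a little goes a long way, leftovers can do the job. The trap keeps its coding exons, so splicing around it would be my leaky promoter, and OFF cells my easily satisfied bacteria. Indeed, this trap apparently leaves enough function to spare them while badly stunting ON cells. I would mistake a shared requirement for a selective one.

I have no inducer to turn down, so I'll delete the exon in the germline. I'll mate floxed males with Sox2-Cre females, breed out Cre over five backcrosses, and intercross, keeping heterozygotes as a separate group. A western blot with a validated antibody must confirm protein loss. I also won't believe blank OFF cells in stained sections until I've imaged whole cells with a tagged allele at several ages.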